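"No current, so no pump" is an easy verdict when a light-sensitive rhodopsin stays silent in frog eggs. It can be mistaken, because a tag fused straight onto the protein's end can silence a working pump, perhaps by obstructing it or keeping it from the cell surface.

Likewise, deleting elements that restrain the worm gene lin-28 can seem harmless if its protein carries a fluorescent tag. The tag weakens the protein, so the excess fails to disturb development as it otherwise would. Both errors credit the native molecule with a property of its labelled version.

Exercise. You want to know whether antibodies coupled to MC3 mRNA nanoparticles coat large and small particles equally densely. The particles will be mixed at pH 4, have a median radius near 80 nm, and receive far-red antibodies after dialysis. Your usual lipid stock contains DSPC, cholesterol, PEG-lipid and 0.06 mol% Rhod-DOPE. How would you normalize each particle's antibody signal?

Solution. Dividing by rhodamine assumes that a labelled phospholipid behaves like an ordinary shell lipid, just as the tagged proteins were assumed to behave normally. Should the dye fill the particle instead, a uniform coat would look half as dense at twice the radius, suggesting poor coupling to large particles.

Premixed Rhod-DOPE is in fact a volume label here, which is why the mRNA/rhodamine ratio hardly changes with size. Its negative charge probably carries it inward with the RNA when MC3 is protonated. Adding distance between label and carrier, as one might for a protein, would not remove that charge.

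Replace it with a fluorescent PEG-lipid spectrally distinct from the antibody. Measure radii by scattering, verify that this signal rises roughly as radius squared, and use it as your denominator.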